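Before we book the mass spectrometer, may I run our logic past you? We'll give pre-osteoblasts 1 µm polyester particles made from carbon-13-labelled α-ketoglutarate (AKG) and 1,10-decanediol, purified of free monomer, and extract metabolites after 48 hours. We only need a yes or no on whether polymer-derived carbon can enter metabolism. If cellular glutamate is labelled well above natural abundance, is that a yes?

Your tracer comes bonded to a companion that is released with it, and such companions can change the very cells being studied. Decanediol particles do: they inhibit osteoblast differentiation, probably partly through diol toxicity, whereas octanediol particles encourage it. If you were asking whether AKG benefits these cells, the diol could reverse your answer.

Your cells may well be affected, but stress cannot create that excess of carbon-13. The polymer is its only source, and finding it in glutamate means that AKG was released and converted. Ailing cells might convert more or less of it, but you are making no claim about rate. Go ahead with the particles as planned, and read clear labelling as a yes.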